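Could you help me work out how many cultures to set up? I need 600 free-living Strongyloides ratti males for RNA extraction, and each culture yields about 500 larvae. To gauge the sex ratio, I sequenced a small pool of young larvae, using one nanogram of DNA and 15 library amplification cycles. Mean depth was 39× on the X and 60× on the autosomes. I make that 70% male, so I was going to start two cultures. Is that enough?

Two cultures could leave you far short. Your 70% assumes that females have equal X and autosomal depth. The S. ratti X is about two points lower in GC, and amplification can under-represent it enough that pure females give a ratio of roughly 0.7. Your ratio, R, is 0.65, so nearly all of the apparent male signal could be bias.

First, sequence replicate libraries of infective larvae, which are all XX. Use one nanogram, 15 cycles, and the same polymerase, platform and filters. Their mean X:autosome ratio is b. Then calculate the male fraction as m = 2(1 − R/b), and the number of cultures as 600/(500m), plus an allowance for losses.

Provisionally, b = 0.70 gives 14% males and nine cultures. However, b = 0.68 requires fourteen, and b = 0.65 means that there are no males to collect. The low baseline rests on thin evidence and is not seen everywhere, so measure yours before scaling up. Counting adult males in one pilot culture would give you an independent check.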